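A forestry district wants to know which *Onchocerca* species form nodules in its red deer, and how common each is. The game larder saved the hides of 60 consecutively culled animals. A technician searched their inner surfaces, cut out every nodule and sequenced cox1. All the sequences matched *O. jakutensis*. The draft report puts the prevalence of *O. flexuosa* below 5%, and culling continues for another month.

Inspect carcasses together with their hides for the rest of the cull. The need follows from how a nodule reaches the sequencer.

Let p be prevalence and s the probability of detecting an infected deer. Each animal tests positive with probability ps, so n independent animals all test negative with probability (1 − ps)^n, or about exp(−nps). Setting this to 0.05 gives an upper 95% limit of p ≈ 3/(n × s).

The draft's 3/60 assumes that s is 1. But detection here requires a nodule to leave with the skin. *O. jakutensis* nodules do, while *O. flexuosa* nodules mostly remain in the back-muscle fascia. For that species, s is unknown and may approach zero, so no limit follows. Further sequencing cannot recover nodules that were never collected.

To raise s, choose deer regardless of visible nodules and attend skinning before any trimming. Search each inner hide, then its carcass from shoulder blades to sacrum and over the thighs. Identify worms from both by morphology and cox1. Meanwhile, report *O. flexuosa* as inadequately sampled and possibly common.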